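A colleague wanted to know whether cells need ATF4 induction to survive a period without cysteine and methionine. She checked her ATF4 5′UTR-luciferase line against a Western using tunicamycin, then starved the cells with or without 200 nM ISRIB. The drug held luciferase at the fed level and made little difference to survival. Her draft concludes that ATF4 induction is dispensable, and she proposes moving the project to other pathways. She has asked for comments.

The conclusion requires that ISRIB prevented ATF4 protein from rising in the starved cells, and that was never measured. With cysteine and methionine withdrawn, ISRIB can suppress the reporter completely and the protein only partly. What remains might be enough to support survival. Her Western validates the reporter for ER stress alone.

The reason for the mismatch is unsettled. Weak reporter induction and restricted luciferase synthesis may both contribute, and the construct misses changes in ATF4 transcription and stability. The evidence comes from a single cell line and dose, with timing a possible factor, so she should measure the gap directly.

1. She should repeat the fed and starved conditions with vehicle and ISRIB, sampling for luciferase and an ATF4 blot at one shared time. This blot is the essential addition. A tunicamycin pair, with and without drug, belongs in the same run.
2. She should inspect the reporter's fold induction before normalization, since erasing a small rise is poor evidence of a complete block.
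3. For each assay, she should divide the decrease caused by ISRIB by the increase caused by starvation: (starved − starved with ISRIB)/(starved − fed). The ratio is unreliable if that increase is comparable to replicate variation.
4. She should present both fractions and use the blot's value when interpreting survival.

If an intermediate band remains while the tunicamycin response is blocked, the compound is active, and her result shows only that survival tolerates a partial reduction in ATF4. A titration would show whether more ISRIB removes the remainder or inhibition levels off. Removing ATF4 genetically would test the requirement more directly. If the band does fall to the fed level, her interpretation is on firmer ground.

I would keep ATF4 in the project until that blot is done.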